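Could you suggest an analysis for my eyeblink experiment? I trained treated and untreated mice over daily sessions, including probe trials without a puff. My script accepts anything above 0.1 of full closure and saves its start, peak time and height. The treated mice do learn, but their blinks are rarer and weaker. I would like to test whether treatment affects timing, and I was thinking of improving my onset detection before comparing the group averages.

Better onset detection will leave your biggest problem untouched. Your script also accepts slight, randomly timed flickers of the lid. With fewer learned blinks to dilute them, the treated mice can seem to start and peak at the wrong times despite normal timing. Here is my plan.

1. Keep probes with flat baselines, and plot height against both latencies in each group. Look for low points scattered throughout, and run your script on stimulus-free recordings to gauge false alarms.
2. Build height into your main test, which is the essential step. For onset and then peak, fit `latency ~ treatment + height + factor(session) + (1|mouse) + (1|mouse:session)`. Use raw heights, with a spline for any curvature.
3. Rerun it without height, and again with a threshold above the flickers, set blind to treatment. Compare per-mouse coefficients of variation at both thresholds.
4. Give confidence intervals for response rate, height and both timing estimates.

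Distrust the adjustment if heights scarcely overlap. A vanishing difference may reflect weak learning, but it does not prove that timing is intact.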